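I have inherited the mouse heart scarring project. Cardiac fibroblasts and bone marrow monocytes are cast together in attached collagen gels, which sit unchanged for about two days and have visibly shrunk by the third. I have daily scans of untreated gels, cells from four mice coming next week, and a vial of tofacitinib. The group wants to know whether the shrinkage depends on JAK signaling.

My first thought is to add drug at casting, but I could not interpret a negative. In similar co-cultures, 1 µM tofacitinib given at the start can leave contraction intact, yet largely block it when given a day later. TGF-β receptor inhibition behaves the opposite way. I therefore need to vary addition time.

For each mouse, I will run triplicates with vehicle, drug at 0 h, and drug at 24 h only, matching vehicle at both times. The delayed gels are my main test. I will pipette into their existing medium so that secreted factors stay put. Daily dosing is no safe substitute, because early exposure might itself change the cells.

I also need fibroblast-only gels and a control given 5 µM SB-505124 at 0 h. After confirming that nothing has contracted at 24 h, I will compare percent area lost at 72 h with vehicle, paired by mouse.

The evidence for this timing is thin and may not transfer to my cells. If both arms contract, I will check phospho-STAT3 suppression and try other times within the lag.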